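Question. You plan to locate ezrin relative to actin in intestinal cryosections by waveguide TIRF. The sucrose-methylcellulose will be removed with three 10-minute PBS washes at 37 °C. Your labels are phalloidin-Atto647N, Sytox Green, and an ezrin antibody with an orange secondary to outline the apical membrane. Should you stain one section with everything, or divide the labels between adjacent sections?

Model answer. Residual embedding medium could mask binding sites, but the warm washes provide for that. Several labels will share a surface, however, and some combinations leave deposits that surface illumination makes conspicuous. The known case is phalloidin with a CellMask membrane dye, which gives bright false actin spots and calls for separate sections.

Here the membrane is outlined by an antibody, and phalloidin combines cleanly with antibody and nuclear labels on these chips. Use one section, which fine colocalization requires anyway. Immunolabel as usual, apply phalloidin at about 1:100 for 15 minutes and Sytox Green at 1:500 for 10 minutes, washing twice after each, then mount and image.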